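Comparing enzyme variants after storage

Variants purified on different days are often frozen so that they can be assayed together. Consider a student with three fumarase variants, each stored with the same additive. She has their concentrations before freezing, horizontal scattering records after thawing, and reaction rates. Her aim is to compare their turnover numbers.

Such records begin after freezing has done its damage, and chiefly reflect the largest particles. Precipitate that has finished growing therefore gives a horizontal line, and lost enzyme can masquerade as poor catalysis. Equal dosing is no safeguard, because proteins differ widely in how much additive they need.

For each variant, centrifuge a thawed sample and determine precipitation as 1 − (supernatant absorbance/never-frozen absorbance). Select additives and doses that eliminate this loss, since scattering may rank them otherwise. Then reassay the supernatants at measured concentrations, with unfrozen controls to verify retained activity.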